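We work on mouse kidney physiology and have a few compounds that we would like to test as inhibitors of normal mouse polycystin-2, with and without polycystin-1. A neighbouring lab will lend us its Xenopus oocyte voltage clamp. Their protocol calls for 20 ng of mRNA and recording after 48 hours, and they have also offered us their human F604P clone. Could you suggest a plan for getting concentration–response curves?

First establish a wild-type current to inhibit, and allow a full week for it. Polycystin-2 can be recorded alone about seven days after injecting 90 ng of mRNA, although that dose appears inactive on days 3–5. The borrowed protocol would probably leave you testing compounds against background.

The evidence comes from one laboratory and may not transfer exactly to your mouse clone. Begin with 30, 60, 90 and 120 ng, sample days 5 and 7, and select a condition in which healthy cells clearly surpass water-injected cells of equal age.

Bathe them in buffered 100 mM NaCl without added calcium, hold at −50 mV and step from −100 to +100 mV. Confirm that the mouse equivalent of the dominant-negative pore mutant D643K, mixed 1:1 with wild type, suppresses the signal. Then apply each concentration to expressing and control cells, subtract the background and fit the fraction remaining.

Decline F604P as a stand-in. Besides gating differently, it loses inward current with kappa-signal-peptide polycystin-1, which enhances wild-type current.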